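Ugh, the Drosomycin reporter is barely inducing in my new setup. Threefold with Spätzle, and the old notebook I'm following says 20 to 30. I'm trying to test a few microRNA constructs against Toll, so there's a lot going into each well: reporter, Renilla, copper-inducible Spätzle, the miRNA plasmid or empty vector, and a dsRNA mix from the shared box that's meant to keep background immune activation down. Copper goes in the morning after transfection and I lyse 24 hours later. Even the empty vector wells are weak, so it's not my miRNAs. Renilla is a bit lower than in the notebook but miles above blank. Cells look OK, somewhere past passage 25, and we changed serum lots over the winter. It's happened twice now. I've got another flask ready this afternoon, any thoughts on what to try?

I'd leave out the shared dsRNA mix first, and find out what's in it. MyD88 or Dorsal would be obvious trouble, but even an Imd-only mix may include Relish, and silencing that can remove most Spätzle-induced Drosomycin activity in S2 cells. This may not hold in every stock, so check in yours.

This afternoon, skip the miRNAs and run your current empty vector recipe beside these changes, in triplicate, with and without copper:

1. Omit the mix, and separately replace it with equal GFP dsRNA. If both rescue, its targets are the problem, so drop it, or use Imd or Kenny dsRNA if background needs suppressing. If only omission rescues, you're overloading the transfection, which would fit the lower Renilla. If the mix contains Relish dsRNA, also test that alone against GFP.

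2. Use fresh copper sulphate at 500 µM, and lyse a duplicate set at 48 hours, in case Spätzle expression is weak or slow. Confirm that the plasmid encodes active C106, since full-length Spätzle needs processing.

3. Try the old serum, if any remains, and thaw early-passage cells today as your fallback.

If you have Toll10b or TollΔLRR, include it without the mix. Strong activation there, with Spätzle still weak, points to the Spätzle prep or the cells' own Toll receptor.

Before starting, compare your uninduced firefly/Renilla ratios with the notebook. A high baseline would suggest leaky Spätzle expression, so add wells without Spätzle and with fivefold less.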